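Around the molt, a crab's hormone-storing pericardial organs turn almost transparent and tear easily. One hormone sits in small regions readily lost in dissection, so it can seem to have been released, while an evenly spread control peptide suggests that recovery was fine.

The genome program FALCON-Phase, in separating parental chromosome copies, drops sequence ends that fail to align, probably where the copies differ structurally. The copies then look too similar. Both procedures shed the most informative part.

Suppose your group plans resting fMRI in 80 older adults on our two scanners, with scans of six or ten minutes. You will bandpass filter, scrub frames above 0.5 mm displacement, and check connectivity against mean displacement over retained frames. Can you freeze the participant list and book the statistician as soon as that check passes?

That schedule rests on a summary of whatever survives a selective cut, and such summaries hide how much was cut. Like the trimmed chromosome copies, your participants will look more alike in motion than they were. Like the control peptide, their mean displacement can stay reassuring through heavy loss. You could freeze a dataset whose connectivity still depends on missing frames.

Sequence ends are worth restoring, but corrupted frames are not, so allow time to test their absence. For each scanner, correlate connections with mean displacement, scrubbed-frame count and proportion retained. Each should overlap its permutation null by more than 95%. If one falls short, reconsider denoising and inspect participants, excluding those whose retained proportion is over three interquartile ranges below the first quartile. Use proportion here because counts penalise your longer scans. Repeat all three checks before freezing the list.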